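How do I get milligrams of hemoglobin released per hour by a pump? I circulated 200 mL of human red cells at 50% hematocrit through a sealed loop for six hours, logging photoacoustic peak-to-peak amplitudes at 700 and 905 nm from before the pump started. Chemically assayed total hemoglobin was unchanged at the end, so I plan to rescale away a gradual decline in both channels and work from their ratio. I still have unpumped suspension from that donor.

Best answer: Keep that decline, because your release rate depends on it. In concentrated blood, near-infrared amplitude falls as cells rupture, even with all the hemoglobin retained. A ratio largely cancels this shared loss.

Normalize only by fluence and gain. Provided geometry stayed fixed, solve P = εHb·a + εHbO2·b at both wavelengths with tabulated extinction coefficients. Take T = a + b, call its pre-pump value T0, and estimate the lysed fraction as f = 1 − T/T0.

This can overshoot by ten points at higher lysis. Fully lyse and clarify some spare suspension, confirm that it kept its hemoglobin, and blend it with intact suspension to cover 0–30% lysis. Fit estimated against known fractions and correct f.

Released mass is then f × total hemoglobin in mg/mL × 200 mL. Its slope against hours is your rate.

Use replicates to find your detection limit, since a few percent lysis may be invisible. The supporting evidence is thin, so check the endpoint against a supernatant hemoglobin assay.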